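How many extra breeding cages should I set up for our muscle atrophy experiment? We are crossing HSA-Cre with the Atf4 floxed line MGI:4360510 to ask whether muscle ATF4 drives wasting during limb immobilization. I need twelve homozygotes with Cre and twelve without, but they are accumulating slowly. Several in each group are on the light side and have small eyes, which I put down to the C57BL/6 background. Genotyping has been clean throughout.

The small eyes in mice without Cre stand out. They do occur in C57BL/6, but together with low weight and scarce homozygotes they resemble a germline Atf4 knockout. Your allele has been reported to be null on its own, with the cassette disrupting its first splice donor. More cages would probably just give you two deficient groups.

That report concerns a single colony and did not measure muscle protein, so check directly. Sequence the insertion boundaries against the wild-type gene. From Cre-free heterozygous pairs, count homozygous weanlings against the expected one in four, and see whether the eye defect follows genotype.

Above all, culture myoblasts from homozygous and wild-type siblings, induce ATF4 with thapsigargin, and blot. Confirm the stress by Xbp1 splicing, and require a clear wild-type band. Express the homozygote signal as a fraction of wild type, after background and loading correction.

A fraction near zero means you need muscle-targeted knockdown or another validated allele. Partial expression calls for wild-type controls in every experiment. Resume the present design only if expression is normal, the abnormalities are unrelated to genotype, and Cre removes the protein.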